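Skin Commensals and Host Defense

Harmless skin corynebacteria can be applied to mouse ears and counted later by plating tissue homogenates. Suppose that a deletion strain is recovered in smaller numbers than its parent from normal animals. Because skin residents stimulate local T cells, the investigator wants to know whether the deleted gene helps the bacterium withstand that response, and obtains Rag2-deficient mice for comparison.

The difference between two strains depends on the inoculum as well as the host. An inoculum that distinguishes them in normal mice may let the weaker one draw level in immunodeficient mice, perhaps because the tissue supports only so many bacteria. Equality at that inoculum therefore cannot establish immune evasion.

Apply each strain to deficient mice at the customary amount and at one or more tenfold dilutions. The effect is sparsely documented, so this pilot must establish whether it occurs on skin. Select an amount that separates the strains while giving dependable, readily measured parental colonization. Repeat with about ten fresh animals per group, include a complemented strain, and report all amounts tested.

To estimate the immune contribution, inoculate both hosts identically and test whether the parent-minus-mutant difference in mean log10 counts changes between them. A remaining deficit demonstrates a function independent of adaptive immunity, though both roles may coexist. Immune dependence is supported when equality holds near the parent's colonization threshold and the deficit in normal skin develops alongside adaptive responses.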